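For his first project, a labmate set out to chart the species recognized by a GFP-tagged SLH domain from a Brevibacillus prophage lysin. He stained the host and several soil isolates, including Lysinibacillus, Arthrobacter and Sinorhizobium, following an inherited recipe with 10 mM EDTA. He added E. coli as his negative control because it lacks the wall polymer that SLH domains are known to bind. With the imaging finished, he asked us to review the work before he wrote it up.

The main omission is a set of cells that never met EDTA. The recipe assumes that chelation simply improves access, but it also frees lipopolysaccharide and disorganizes S-layers. A target in either layer could be lost, so Gram-positives and Gram-negatives alike may appear falsely negative. His E. coli is no guaranteed blank either, as an SLH domain can label this species when it is untreated. For now, he should mark every dark strain unresolved.

For the repeat, he should harvest each strain, E. coli included, in exponential phase, wash it and divide it between two tubes. Both receive roughly 0.16 µM probe in 50 mM Tris-HCl at pH 7.4, and just one receives 10 mM EDTA. After an hour at 37°C and two washes, he should score only cells that phase contrast shows to be whole, since fragments can fluoresce.

His negative controls should be proteins: GFP alone and a fusion with the conserved binding-motif arginine replaced by alanine. Not every substitution near that site stops binding, so the mutant must first fail to label Brevibacillus.

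Every strain specifically labeled in the untreated tube goes into the range, even if its partner tube is dark. Labeling in both is compatible with an anchored ligand, without proving that the same molecule is bound. A gain with EDTA points to sites that were covered or occupied. If neither tube labels, he can report no detectable binding for that strain.

To investigate a loss, he should compare staining during EDTA exposure with staining after exposure, washing and replacement of divalent cations. Returning signal suggests cation dependence, and persistent loss suggests that the ligand was removed. Any claim about killing needs its own assay.

His write-up should stay modest. Such false negatives are documented only narrowly, and lipopolysaccharide and S-layer glycans are still only candidate ligands.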